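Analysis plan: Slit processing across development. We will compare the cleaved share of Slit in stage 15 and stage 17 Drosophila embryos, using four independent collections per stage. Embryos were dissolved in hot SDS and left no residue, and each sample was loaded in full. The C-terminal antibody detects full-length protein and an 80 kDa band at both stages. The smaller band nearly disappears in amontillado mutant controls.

We will calculate fragment / (fragment + full-length) per lane, verify linear, comparable detection, and compare stages using collections as replicates.

In cleared lysates, a missing C-terminal band cannot measure cleavage. Labs inexplicably differ, seeing 80 kDa without collagenase or 40 kDa after it. Anyone lacking the band should check both sizes and the N-terminal fragment, then the medium, pellet, and collagenase release for possible matrix retention.

Our samples dissolved completely, nothing was discarded, and the fragment is visible. We will therefore report the ordinary ratio as the estimated steady-state cleaved fraction.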